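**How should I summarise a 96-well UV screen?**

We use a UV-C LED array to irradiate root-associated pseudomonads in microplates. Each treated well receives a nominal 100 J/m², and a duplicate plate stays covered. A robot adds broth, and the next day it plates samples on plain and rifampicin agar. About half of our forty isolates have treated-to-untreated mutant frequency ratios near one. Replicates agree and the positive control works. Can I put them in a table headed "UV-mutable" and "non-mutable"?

That table could list some of your most mutable isolates as non-mutable. At 100 J/m², a sensitive strain may lose the cells that would have become mutants, yet still fill its well by morning. At a much smaller dose, its mutant frequency might rise severalfold or even by tens of times. Agreement among replicates cannot expose a bias they all share, and a tolerant control can respond where other strains fail.

Rerun the screen with low doses included.

1. Grow several independent cultures per isolate to mid-exponential phase. Keep the UV-sensitive isolates, which can carry several Pol V operons.
2. Measure irradiance at the sample position with a sensor suited to your LEDs. Exposure in seconds equals dose in J/m² divided by irradiance in W/m².
3. Divide every culture among plates receiving 0, 2, 5, 10, 20 and 100 J/m². Use identical medium, density and well volume, since shielding alters the delivered dose. Put controls with and without Pol V on each plate, as some induction can occur without it.
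4. Have the robot dilute and plate a sample immediately after exposure. Survival is that viable count divided by the matching unexposed count. Irradiating spots on agar is no substitute.
5. Regrow overnight in darkness, then calculate resistant cells divided by viable cells for each well.
6. Divide the median frequency at each dose by the zero-dose median. Compare groups with a rank-based test, adjusting for multiple comparisons.
7. Add lower doses wherever 2 J/m² responds best or kills heavily. If nothing dies anywhere, check the array and shielding before trying larger doses.

Tabulate dose, survival and induction together. Your clear positives stand, though they may be underestimates. The others remain inconclusive, and become "not detected" only if well-survived low doses are negative too. Naming a responsible polymerase takes genetic evidence.

Support for this range comes from only a few strains, and your LEDs may differ in wavelength from a mercury lamp, so pilot it on several isolates first.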